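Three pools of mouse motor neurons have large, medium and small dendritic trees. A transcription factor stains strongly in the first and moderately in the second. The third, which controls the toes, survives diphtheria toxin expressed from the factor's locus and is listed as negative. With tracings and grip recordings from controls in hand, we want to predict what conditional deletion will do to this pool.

Survival data arise from a threshold: cells with expression x die when x exceeds some level T. Surviving therefore establishes only x ≤ T. If arbor size f(x) rises with expression, deletion changes it by f(0) − f(x), which can be negative even in survivors.

So measure x by fluorescent in situ hybridization, subtracting background and checking against knockout tissue. If transcript is present, predict that the smallest arbors shrink further and grip persists but weakens. This model rests on limited evidence and gives only direction, so estimate magnitude from a pilot.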